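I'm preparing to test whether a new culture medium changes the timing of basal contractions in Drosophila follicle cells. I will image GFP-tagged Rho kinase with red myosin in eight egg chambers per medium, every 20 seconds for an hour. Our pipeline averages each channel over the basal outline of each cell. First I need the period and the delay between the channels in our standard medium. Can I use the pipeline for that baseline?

Yes, you can. Whole-outline averaging causes trouble with myosin phosphatase, which oscillates at the myosin patch while its basal mean remains almost unchanged. Your green channel is Rho kinase, and in follicle cells both its pulses and myosin's are visible in the whole-cell basal mean.

Export the two traces for each cell as usual. Correct them for photobleaching, then express each relative to its own average. Calculate the autocorrelation and use its first peak at a nonzero lag as the period.

For the delay, slide one trace against the other and select the τ giving the largest corr[myosin(t), Rho kinase(t + τ)]. A negative value means that the kinase leads, and a positive value means that it follows. Include your routine controls, with an inert fluorophore for focus and contraction effects and antibody staining for the tag's distribution.

Summarize the cells within each egg chamber, then summarize across the eight chambers in standard medium. Go ahead and establish the baseline with your existing pipeline.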